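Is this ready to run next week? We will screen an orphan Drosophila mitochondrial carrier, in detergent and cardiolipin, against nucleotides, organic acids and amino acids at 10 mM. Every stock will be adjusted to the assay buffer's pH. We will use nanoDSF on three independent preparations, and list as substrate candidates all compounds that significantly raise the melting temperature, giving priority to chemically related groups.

Shifts caused by pH would be the common objection, but your adjusted stocks answer it. What remains is that your test asks only whether an effect differs from zero. Compounds that stabilize proteins generally have real effects, so they pass, and related ones may pass together. Your priority rule could then promote a cluster of false candidates.

Watch for glycine and alanine, which can raise mitochondrial carriers' melting temperatures nonspecifically by roughly 0.5–1°C even at 10 mM. The cause hasn't been established. Their consistency, their likeness and the silence of the other compounds would not amount to recognition.

Add one stage before you start. Retest all hits at 10 and 50 mM on the target and several carriers whose known substrates are unrelated to them, such as the phosphate and dicarboxylate carriers for amino acid hits. Match the conditions and use each protein's own baseline. Prioritize hits that leave those carriers within error, then assay them for transport.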